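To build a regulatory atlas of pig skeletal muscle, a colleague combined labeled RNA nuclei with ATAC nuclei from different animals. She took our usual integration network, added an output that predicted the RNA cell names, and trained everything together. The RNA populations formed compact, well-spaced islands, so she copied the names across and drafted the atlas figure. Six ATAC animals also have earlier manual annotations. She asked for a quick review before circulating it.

Teaching an embedding the reference labels is a natural move, but it rewards separation of RNA nuclei, while the atlas needs correct ATAC assignments. The compact islands show only that the network learned its training labels. Such a classifier usually brings no improvement, and in GLUE it tends to reduce accuracy even for populations both assays contain. Weakened alignment is a plausible cause, but has not been demonstrated.

I recommend rebuilding the baseline with the extra output removed. Use GLUE or bindSC, which connect peaks to genes through prior knowledge, and retain counts, as converting both assays to zeros and ones often costs accuracy. Good paired muscle data would justify considering Bridge or GLUE's paired mode, although shallow data, around a thousand ATAC features per nucleus or fewer, may erase their edge. Once integration is finished, fit a 30-neighbor classifier on the RNA coordinates and apply it to ATAC.

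The essential addition is a fair comparison. Write the objective as original loss + λ × RNA cross-entropy, and run several weights alongside λ = 0, reusing the same seeds and neighbor classifier. Provided the manual annotations were made independently, choose the weight on three pigs and assess it on the other three. For each shared type, calculate the fraction of ATAC nuclei correctly named, then average those fractions. Her version should survive only if it wins by more than repeated runs differ. If the annotations prove unusable, retain the software's default.

Should both versions perform badly, try excluding assay-specific populations and then equalizing proportions. These checks need ATAC labels, so they serve only as diagnostics. Also correlate expression with gene activity for each type over 2,000 variable genes to flag types likely to transfer poorly.

Her model could still win. The effect depends on the method, with scDML a clear beneficiary, and a tendency in human and mouse tissues does not settle pig muscle.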